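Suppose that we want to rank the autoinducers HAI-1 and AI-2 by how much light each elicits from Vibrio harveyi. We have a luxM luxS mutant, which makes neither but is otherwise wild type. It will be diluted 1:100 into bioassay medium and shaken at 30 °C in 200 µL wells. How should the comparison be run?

These cells will spend the whole assay in one portion of liquid. Whatever a system releases into unchanged liquid collects there and gains influence with time. On a nickel biosensor, for example, tagged protein leaches away in a tube of mildly acidic buffer but hardly declines in a tiny drop, probably because escaped molecules stay close and rebind.

Our mutant still releases a third signal, CAI-1, which builds up mainly around stationary phase. An overnight reading would probably credit HAI-1 with the work of two signals and rank it too highly.

In mid-exponential phase, HAI-1 alone can give only about 0.1% of the light that AI-2 gives, yet double the response to low AI-2. Laboratories differ on this, so check it. Cross the signals at zero and 0.1–25 µM, looking for the boost at 0.1–0.25 µM AI-2. Record blank-corrected light per optical density in mid-exponential phase and at 14–16 hours. Rank from the early reading, and treat the late one as possibly including CAI-1.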